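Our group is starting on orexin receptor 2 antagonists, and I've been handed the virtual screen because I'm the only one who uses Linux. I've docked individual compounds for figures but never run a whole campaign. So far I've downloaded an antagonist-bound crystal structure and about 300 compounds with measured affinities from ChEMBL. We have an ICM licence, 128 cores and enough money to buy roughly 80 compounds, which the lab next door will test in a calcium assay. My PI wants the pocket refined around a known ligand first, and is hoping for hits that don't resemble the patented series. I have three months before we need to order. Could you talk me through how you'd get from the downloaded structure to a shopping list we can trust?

I'd build several refined pockets and screen with those that best separate known antagonists from decoys.

In month one, keep ChEMBL antagonists better than 100 nM, generate about 50 property-matched decoys each, and reserve a third by scaffold. Remove the fusion protein, prepare the receptor in ICM and check that its ligand redocks within 2 Å. Then generate about 100 models by sampling pocket side chains around two or three dissimilar antagonists, since using one biases you toward its relatives. Cluster each ligand's 25 best-scoring models by interaction fingerprint (which contacts it makes with which residues) and benchmark the top scorer from every cluster, even clusters of one. Keep flipped or unusual poses at this stage, because screening uses the empty pocket, which may still suit other antagonists. Choose up to three by early enrichment and confirm on the reserved set, aiming for roughly tenfold enrichment in the top 1%. Use the crystal if it wins, or pharmacophore screening if nothing enriches.

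In month two, dock one to three million in-stock, drug-like compounds at effort 1, timing 10,000 first to size the run. Redock the top 1% three times at higher effort.

In month three, remove reactive compounds, strained poses and anything above about 0.35 Morgan Tanimoto similarity to known antagonists, checking patented cores separately. Cluster, inspect about 500 poses with a chemist, and choose 60 diverse compounds, saving the remaining money for analogues of hits.

Expect a few micromolar hits at best. Arrange a suvorexant control and a counterscreen against an unrelated receptor now, because toxic or fluorescent compounds can look like antagonists in calcium assays.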